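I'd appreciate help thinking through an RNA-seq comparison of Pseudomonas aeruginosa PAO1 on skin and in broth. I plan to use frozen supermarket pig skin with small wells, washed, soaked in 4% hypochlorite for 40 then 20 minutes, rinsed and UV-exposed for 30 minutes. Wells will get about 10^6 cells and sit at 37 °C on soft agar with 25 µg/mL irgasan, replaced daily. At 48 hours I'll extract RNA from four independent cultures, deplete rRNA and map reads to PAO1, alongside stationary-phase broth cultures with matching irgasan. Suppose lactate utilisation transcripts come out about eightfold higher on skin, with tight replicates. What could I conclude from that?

The readout is the share of PAO1-mapped RNA that comes from lactate utilisation genes. Surviving skin microbes could in principle contribute, since follicles can shelter them from bleach. To create an eightfold difference, however, they would have to grow substantially despite disinfection, irgasan and a million PAO1 competitors, produce transcripts similar enough to map to these genes, and do so consistently in four cultures. That is unlikely. Pig RNA and unrelated bacterial RNA would mainly cost sequencing depth. Uninoculated skin and a look at the unmapped reads would provide a simple check.

The more relevant question is what would appear if there were no special skin or biofilm programme. These genes respond to lactate, which is expected in post-mortem tissue, while stationary broth has probably exhausted whatever it contained. Ordinary substrate induction, with some contribution from growth state, could readily give eightfold. That would be a real response to the explant, but it limits how broadly the result can be explained. Irgasan is matched, so it is a poor explanation for the difference.

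The supported conclusion is that PAO1 expresses its lactate utilisation genes about eightfold more highly on this skin model than in stationary broth, most likely because it encounters and uses lactate there. This does not establish that lactate is its main carbon source, that the response is biofilm-specific, or that it occurs in living wounds. Lactate measurements, lactate-supplemented broth and a utilisation mutant would help separate availability from dependence.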